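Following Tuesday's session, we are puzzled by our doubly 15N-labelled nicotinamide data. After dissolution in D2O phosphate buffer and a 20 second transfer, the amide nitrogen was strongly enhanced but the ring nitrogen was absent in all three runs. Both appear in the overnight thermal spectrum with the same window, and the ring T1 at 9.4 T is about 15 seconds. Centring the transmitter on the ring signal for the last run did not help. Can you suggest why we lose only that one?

My best bet is that the ring nitrogen relaxes during transfer. Near neutral pH, its low-field T1 can be just a few seconds, possibly through proton exchange, even well above its pKa.

Try dissolving in ordinary water with 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH, and check that it arrives at pH 12 to 13. This doesn't work in every lab, so compare with a neutral run. D2O favours the amide, but neither it nor a magnetic carrier is likely to rescue the ring. Keep base out of the stock, since it hydrolyzes nicotinamide. If you must neutralize, do so at the magnet just before acquiring, which costs signal. If you use a nitroxide, quench it with ascorbate.

If the peak is still missing, compare both nitrogens in the solid state, if your probe allows. A ring signal there confirms loss after polarization, so remove the radical next. Its absence suggests poor buildup, so polarize longer and recheck the microwave frequency.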